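Delivering something is itself a treatment, and it can produce the very effect you hoped for. Feed concentrated acid and base into opposite sides of a shallow well to control a surfactant, and you see vortices. Leave out a surfactant ingredient, keeping the feeds, and vortices still form, possibly driven by density differences.

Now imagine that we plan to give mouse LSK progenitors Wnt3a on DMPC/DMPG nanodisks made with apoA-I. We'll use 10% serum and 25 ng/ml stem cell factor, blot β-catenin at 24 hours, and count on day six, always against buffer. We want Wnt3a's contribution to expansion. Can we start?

Notice that buffer removes the delivery along with the thing delivered, so their effects can't be separated. Our disks are the feeds, Wnt3a is the surfactant, and growth is the swirling. We would give Wnt3a too much credit.

You couldn't guess that direction from HDL, which suppresses progenitors in fat-fed mice. But in these cultures empty disks increase both total and absolute LSK counts. We don't know how, and β-catenin stays unchanged, so even a convincing blot won't show that Wnt3a caused all the growth.

So first add empty disks, matching lipid, apoA-I, detergent and feeding. Take both counts. In each experiment, empty over buffer is the carrier's effect, and loaded over empty is what Wnt3a adds.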